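When observers judge whether a silent clip of a talking face is playing forward or backward, an effect of face inversion on response bias or speed should not be counted on to hold across trial arrangements.

With upright and inverted faces randomly interleaved, upright faces draw a bias toward "forward", while inverted faces are judged about neutrally. Expect a criterion gap of about 0.3. Responses to inverted faces are also slightly slower, clearly so only for clips without a blink. With orientation in separate blocks, neither difference is evident, though small ones may remain. Sensitivity is higher for upright faces in both arrangements, by roughly half a d′ unit. Interleaving everything as usual, then reading all three differences as properties of face processing, therefore goes too far.

It isn't established that interleaving itself, rather than practice or who is tested, accounts for the bias and speed differences. If the arrangement does matter, observers might associate upright with "forward", or they might hold one decision threshold for mixed trials and reset it for each block. A cost of switching orientation is a possible explanation for the slowing.

A workable design presents each orientation in its own block, with half the observers getting each order. Match clips across orientations, mix forward and backward clips equally within blocks, and collect responses after the clip ends. Record which clips contain blinks. In either arrangement, clips without one give lower sensitivity and draw more "forward" responses, so a blocked task is not free of bias.

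For each observer and condition, let H and F be the proportions of "forward" responses to forward and backward clips. Compute sensitivity as d′ = z(H) − z(F) and the criterion as c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Negative c means a "forward" bias. Compare d′, c and log reaction time across orientations. Also compare each c with zero, because a gap alone doesn't show which orientation is biased.

Whether the pattern extends to other normal-versus-abnormal judgments, static faces or non-face stimuli is open, so check there too.

If interleaved data show closely similar criteria and reaction times across orientations, there is little sign of this problem. If they differ, report the sensitivity effect, but run a blocked control before attributing bias or speed to face processing. Match the observer pool, trial counts and exclusion rules, and test the design-by-orientation interaction. Report a gap that reliably shrinks as design-dependent, and one that persists as not explained by interleaving alone.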